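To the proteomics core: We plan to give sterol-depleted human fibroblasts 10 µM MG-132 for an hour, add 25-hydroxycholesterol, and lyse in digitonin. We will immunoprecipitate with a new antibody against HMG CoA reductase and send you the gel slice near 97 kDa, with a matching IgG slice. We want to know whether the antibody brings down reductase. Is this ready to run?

Yours is a design in which every dish meets a drug while alive, so we asked what that drug might change. Aids to measurement can disturb their subjects, as when the flashes used to monitor photosynthesis appear to inhibit chilled plants if given too often.

MG-132 can indeed alter what accompanies reductase. On limited evidence, it preserves the enzyme and increases bound Insig-1 while reducing bound UBIAD1. A partner search would therefore need a short sterol treatment without inhibitor, and any negative obtained only with the drug would need retesting.

To mislead you, though, that shift must bear on your conclusion, and you are identifying only the bait. Reductase peptides will establish its presence however much UBIAD1 came along. Keep the MG-132 and send both slices as planned.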